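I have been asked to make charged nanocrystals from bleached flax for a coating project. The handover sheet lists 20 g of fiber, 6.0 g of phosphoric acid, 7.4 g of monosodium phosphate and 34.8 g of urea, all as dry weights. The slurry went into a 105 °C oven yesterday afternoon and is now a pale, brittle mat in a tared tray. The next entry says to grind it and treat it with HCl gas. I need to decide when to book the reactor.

I should book it for about three days after heating began. Brittleness only tells me that the water has gone. Urea breaks down slowly at this temperature, so probably over half remains. Unwashed, undercured cellulose turns black almost immediately in HCl gas at room temperature, however pale it was, and washing will not rescue it.

The recipe is fine, with anhydroglucose, acid, salt and urea near 1:0.5:0.5:4.7 by moles. My starting dry solids total 68.2 g. Losing the urea would leave a fraction of 1 − 34.8/68.2 = 0.49, or slightly more with retained ammonia.

I will keep the oven ventilated at 105 °C, weigh morning and evening, and plot net mass divided by 68.2 g. The straight decline may end around 36 hours, but I must wait through the slower tail as labile products decompose, perhaps another day. When the curve is nearly flat, I will stop, because further ammonia loss acidifies and browns the mat. A lightly tanned surface is acceptable. Turning up the oven would save time but degrade more cellulose.

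Next I will blend the mat, let it pick up about 6% moisture from the air, and expose a spoonful to HCl. If that blackens, the rest returns to the oven. Otherwise the batch gets four hours at about 1.1 bar. Phosphate consumes acid, so I will allow for retention of 0.17–0.30 g HCl per gram of cellulose.

After flushing the reactor, I will suspend the solid and neutralize to pH 6.5. Material for titration needs its ammonium displaced with 1 M HCl. Then I will wash to below 50 µS/cm and microfluidize. High charge blurs titration endpoints, so I will also request elemental phosphorus analysis.

These timings come from one cotton formulation, and neither the blackening mechanism nor the tolerable residue level is known. For flax, my own curve and spoonful must decide.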